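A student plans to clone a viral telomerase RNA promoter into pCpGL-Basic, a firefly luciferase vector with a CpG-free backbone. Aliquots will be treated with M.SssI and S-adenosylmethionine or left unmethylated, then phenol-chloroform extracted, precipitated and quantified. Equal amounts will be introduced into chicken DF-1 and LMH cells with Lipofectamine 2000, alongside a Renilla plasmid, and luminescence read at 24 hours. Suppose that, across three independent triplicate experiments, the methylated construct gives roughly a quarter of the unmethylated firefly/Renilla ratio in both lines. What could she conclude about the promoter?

Because the backbone and luciferase gene lack CpGs, M.SssI can methylate only her insert, which removes the usual ambiguity about silencing through the vector.

Could the methyl donor run out? As a rough estimate, 1 µg of a 4.5 kb plasmid is 0.35 pmol, and 50 CpGs would need 35 pmol of methyl groups. A typical 20 µL reaction at 160 µM SAM supplies 3,200 pmol, about ninetyfold more. SAM does decay over hours, but incomplete methylation would tend to understate repression. An HpaII/MspI digest will check it. Loss of methylation in the cells is also unlikely to matter, since the plasmid should not replicate and 24 hours is short.

Renilla would not correct for selective loss of the methylated plasmid, but explaining this result would require about three-quarters of it to be missing or inactive. With both aliquots purified and quantified afterwards, that is unlikely.

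She can conclude that CpG methylation of this promoter fragment represses its activity, about fourfold under these conditions, in both DF-1 and LMH cells. The experiment does not identify which CpGs matter or show that the promoter is regulated this way in the viral genome during infection.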